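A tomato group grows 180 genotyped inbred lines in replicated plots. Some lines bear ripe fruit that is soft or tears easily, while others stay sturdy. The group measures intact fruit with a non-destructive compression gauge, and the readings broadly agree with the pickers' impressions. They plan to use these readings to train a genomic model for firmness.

**Does agreement with the pickers validate the gauge for genetics?**

It does not, because correlated measurements can differ greatly in genetic signal. Compression may merge skin, flesh, size and turgor effects. In strawberry, scoring the two tissues separately by hand can work much better.

**What should the group add?**

It should train assessors together to give two nine-point scores, rubbing for skin strength and gently squeezing for flesh firmness. They should score ripe fruit on picking day, after the gauge. Each trait is then modeled with line fixed and date and assessor random, giving adjusted means to weight by replication.

**What would justify using the gauge alone?**

It must match the scores in both heritability and predictive ability. Heritability is Vg/(Vg + Ve/r), for genotypic variance Vg, residual variance Ve and r replicates. Predictive ability is the correlation between predictions and withheld line means across about 100 random 80:20 splits. The strawberry evidence is thin and may not transfer to tomato, so either method could win.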